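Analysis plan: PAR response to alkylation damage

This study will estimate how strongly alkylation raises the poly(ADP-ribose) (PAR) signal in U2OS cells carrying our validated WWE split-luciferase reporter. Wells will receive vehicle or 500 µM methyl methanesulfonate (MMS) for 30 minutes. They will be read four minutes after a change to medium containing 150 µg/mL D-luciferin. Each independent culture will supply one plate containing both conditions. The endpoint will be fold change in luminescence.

Each reading arises when WWE domains bind PAR and bring their attached luciferase fragments together, allowing the enzyme to produce light. Such readings can understate the response when U2OS cells receive more than about 50 µM hydrogen peroxide for 30 minutes, because the signal is suppressed at those doses. The only stimulus in this study is 500 µM MMS, which is a suitable positive stimulus for the reporter. The standard ratio analysis therefore applies without additional treatment arms.

For each plate, we will average the replicate wells within each condition and calculate:

Fold change = mean MMS luminescence ÷ mean vehicle luminescence.

The independent culture will be the unit of replication. We will take the logarithm of each plate's ratio, calculate the mean and its 95% confidence interval across cultures, and transform these back to the ratio scale. Individual ratios will be plotted beside the summary.

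An interval lying wholly above one will be reported as an MMS-induced increase in PAR signal.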